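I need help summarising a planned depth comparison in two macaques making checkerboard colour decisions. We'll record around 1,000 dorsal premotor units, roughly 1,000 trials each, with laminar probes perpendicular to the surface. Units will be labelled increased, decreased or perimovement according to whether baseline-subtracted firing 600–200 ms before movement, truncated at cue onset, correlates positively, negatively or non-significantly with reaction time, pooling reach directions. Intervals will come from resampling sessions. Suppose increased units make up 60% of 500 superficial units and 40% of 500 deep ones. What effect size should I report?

Your percentages depend on what the labels capture, so I would first ask whether one custom index could manufacture the trend. It relies on sustained activity beginning after the cue and continuing towards movement, which dorsal premotor neurons commonly show in this kind of task. On slow trials your window catches more of that activity, whereas on fast trials it covers mainly the period before the response develops. Rising units therefore correlate positively with reaction time, suppressed units negatively, and units active only around movement hardly at all. Pooling directions may blur some strongly opposed responses, and the classes may be slices of a continuum. Still, the rule knows nothing about depth, so a depth difference requires something in the recorded firing to differ.

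That something could be detectability, since non-significance defines your perimovement class and quieter units give weaker correlations. With roughly 1,000 trials, however, a correlation of only about 0.06 reaches significance. To explain the whole gap, a third of the expected 300 deep increased units would have to slip below that low threshold through noise alone. Some borderline units will, but with similar trial counts, and no reason to expect deep premotor units to be especially quiet, that scale of loss is unlikely.

Neighbouring units also share a penetration and behaviour, but resampling sessions handles that, provided each session's superficial and deep units stay together.

Report a difference of 20 percentage points: increased units make up 60% of superficial units (300 of 500) and 40% of deep units (200 of 500), making them 1.5 times as prevalent superficially. Give your session-bootstrap 95% interval and each monkey's values. Treating units as independent would give roughly 14 to 26 points, and yours will probably be somewhat wider. State the classification rule alongside the figure, and describe it as a shift in the mix of responses with depth.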